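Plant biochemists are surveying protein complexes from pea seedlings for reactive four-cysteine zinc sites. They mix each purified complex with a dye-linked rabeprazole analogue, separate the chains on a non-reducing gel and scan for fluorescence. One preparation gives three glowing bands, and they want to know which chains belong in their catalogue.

A band's signal equals label captured, minus label lost, plus label received. Only the first term identifies a target. The others arise when free thiols attack the probe's disulfide linkage, and they accumulate with time. Shrinking them therefore requires capping thiols from the outset and labelling briefly. Capture survives because zinc-bound cysteines largely escape alkylation while remaining reactive towards the probe.

Hence, at room temperature and without reductants, give the complex 10 minutes in 20 mM N-ethylmaleimide. Add probe directly to 1 µM, wait 2.5 minutes, and immediately prepare the non-reducing gel sample.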